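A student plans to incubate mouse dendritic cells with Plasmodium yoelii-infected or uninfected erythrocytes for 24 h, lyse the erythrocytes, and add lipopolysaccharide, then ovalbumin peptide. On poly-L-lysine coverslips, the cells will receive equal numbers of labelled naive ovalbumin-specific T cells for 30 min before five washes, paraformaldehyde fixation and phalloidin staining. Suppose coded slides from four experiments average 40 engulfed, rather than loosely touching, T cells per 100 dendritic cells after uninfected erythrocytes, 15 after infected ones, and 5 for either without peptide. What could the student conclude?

Let's first subtract the pairing that needs no peptide. We get 35 peptide-dependent contacts per 100 dendritic cells after uninfected erythrocytes and 10 after infected ones, a fall of about 70%.

Could the handling create that gap? Poly-L-lysine can hold T cells beside dendritic cells by chance, washing removes weak pairs, and scoring fixed cells takes judgement. But we need to explain a difference of 25, and the whole background is only 5, identical for both treatments. The slides are coded and both groups get the same washes. If those washes remove more peptide-dependent pairs from one group, that largely reflects the weaker attachment we want to measure. Handling may shift the absolute counts, but is unlikely to manufacture this contrast.

Now we set the time and cell supply against what pairing needs. Lymphocytes settle at very roughly 0.1 mm per minute, so they can cross a shallow drop within 30 minutes, and firm contacts form within minutes of recognition. Any incomplete settling applies equally to both groups. Even at one T cell per dendritic cell, the higher count uses only 40% of the T cells, and a ceiling would tend to shrink the gap. We do have just one time point, so slower formation and faster separation would look alike.

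The student can conclude that prior exposure to infected erythrocytes reduces the ability of these LPS-treated dendritic cells to form close, wash-resistant, antigen-dependent contacts with naive T cells, by about 70% at 30 minutes. Here we take engulfed to mean wrapped by dendritic cell membrane, without implying phagocytosis. The counts do not tell us whether the cause lies in maturation, peptide-MHC display, adhesion or actin remodelling, or whether later T cell activation is reduced.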